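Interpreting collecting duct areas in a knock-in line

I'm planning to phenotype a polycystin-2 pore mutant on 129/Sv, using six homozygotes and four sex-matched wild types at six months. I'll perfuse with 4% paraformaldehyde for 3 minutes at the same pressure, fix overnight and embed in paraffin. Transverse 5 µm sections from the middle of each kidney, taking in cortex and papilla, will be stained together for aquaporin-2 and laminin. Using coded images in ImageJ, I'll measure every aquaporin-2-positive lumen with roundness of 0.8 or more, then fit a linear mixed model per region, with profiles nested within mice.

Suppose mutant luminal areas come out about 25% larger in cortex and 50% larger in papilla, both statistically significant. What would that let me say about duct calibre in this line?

Collecting ducts merge and widen towards the papillary tip, so sampling depth could change luminal area by as much as the reported difference. To create a false genotype effect, however, mutants would have to be sampled consistently nearer the tip. With every kidney cut at the same landmark and every eligible profile measured, differences in depth should mostly add variation between mice, which the mixed model accommodates. Comparable papillary levels can be confirmed on the existing images, and papillary depth cannot explain the cortical increase.

Oblique cutting also enlarges profiles, and many ducts will run lengthwise in these sections. For a cylinder, though, ImageJ roundness of at least 0.8 limits the area inflation to 25%. Explaining even the cortical result would require nearly all wild-type profiles to be perfectly transverse and nearly all mutant profiles to sit at the cutoff, which is implausible. The filter may exclude irregular dilations, but that would tend to understate enlargement.

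The results would therefore support the conclusion that six-month-old homozygotes on 129/Sv have wider collecting duct lumens in both cortex and papilla under matched fixation conditions. Since diameter scales with the square root of area, the increases correspond to about 12% in cortical and 22% in papillary luminal diameter. They would not by themselves establish cyst formation, progression, or whether the widening reflects wall growth or distension. Claiming a stronger effect in the papilla would require a test of the genotype-by-region interaction.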